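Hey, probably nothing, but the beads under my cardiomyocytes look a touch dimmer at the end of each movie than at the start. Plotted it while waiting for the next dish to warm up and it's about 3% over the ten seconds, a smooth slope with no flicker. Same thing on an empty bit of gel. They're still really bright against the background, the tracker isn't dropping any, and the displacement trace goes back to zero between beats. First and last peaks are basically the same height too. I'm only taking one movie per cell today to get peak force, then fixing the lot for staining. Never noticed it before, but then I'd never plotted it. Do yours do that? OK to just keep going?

Yes, keep going. A smooth 3% fade over ten seconds is ordinary photobleaching, and it's common with fluorescent beads under continuous illumination. Seeing the same slope on empty gel fits with that.

It won't affect your peak force, because the tracker measures where the beads are, and a small, even loss of brightness doesn't shift their positions. You've already made the checks that matter: no beads are lost, the trace returns to zero, and the first and last peaks match. With one movie per cell before fixing, there's no need to correct for it or change your settings partway through.

If you later want much longer or repeated recordings, turn the excitation down a little and do your searching in brightfield. For today, put the next dish on once it's warm.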